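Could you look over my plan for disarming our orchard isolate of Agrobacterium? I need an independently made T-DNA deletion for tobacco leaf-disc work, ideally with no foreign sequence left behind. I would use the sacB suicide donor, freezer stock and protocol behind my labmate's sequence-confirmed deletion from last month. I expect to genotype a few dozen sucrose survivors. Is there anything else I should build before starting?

You have everything you need. Rebuilding becomes worthwhile when selection and DNA delivery both work but a suicide donor never produces integrants. That is known to happen at the T-DNA of Chry5, where a replicating donor with selectable, colored markers can recover the deletion. Your labmate's confirmed mutant settles the matter for your isolate, because this very donor, stock and protocol give recoverable crossovers.

Electroporate as the protocol describes, with the routine no-DNA plate alongside. Restreak several resistant colonies and identify integrants by junction PCR. Grow a few of those separately without antibiotic, then plate on sucrose. Check the survivors for loss of the donor's resistance, and genotype them with primers outside both arms, since the second crossover can also restore the original region.

Sequence your chosen clone and confirm that it forms no galls while the parent does. Use a reporter to check separately that it still delivers DNA to tobacco.

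The marked route would cost you extra cloning and leave an FRT scar after cassette removal. Go ahead with the suicide donor you have.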